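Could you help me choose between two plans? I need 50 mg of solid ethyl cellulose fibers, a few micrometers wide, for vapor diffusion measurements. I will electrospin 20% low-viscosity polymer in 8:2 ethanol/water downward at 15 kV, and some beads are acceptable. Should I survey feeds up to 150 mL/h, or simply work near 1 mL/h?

Staying near a conventional setting can hide a better range on the far side of a poor one. Your solution has such a range: it becomes unstable near 10 mL/h, then steadies at 100–150 mL/h with the cone retracted, probably because the feed outstrips tip drying. The resulting microfibers are bead-free and more uniform.

Missing that range only costs you something if you could use its product, however. Those fibers are porous, and you need solid ones, so even flawless fast spinning would leave your choice unchanged.

Work near 1 mL/h, in a hood, with a 22 G needle 20 cm above a grounded collector. Expect solid, beaded fibers around 3.6 μm wide. At about 0.2 g/h, your sample needs roughly fifteen minutes of spinning, plus any stops to clear the tip.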